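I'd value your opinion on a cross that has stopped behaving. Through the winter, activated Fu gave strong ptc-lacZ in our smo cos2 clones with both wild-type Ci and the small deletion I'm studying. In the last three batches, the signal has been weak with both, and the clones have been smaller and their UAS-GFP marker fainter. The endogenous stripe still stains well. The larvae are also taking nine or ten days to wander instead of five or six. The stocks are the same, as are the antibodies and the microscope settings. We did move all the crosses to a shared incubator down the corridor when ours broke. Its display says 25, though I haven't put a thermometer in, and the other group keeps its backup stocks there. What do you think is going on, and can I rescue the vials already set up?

The incubator is almost certainly running cold. Nine or ten days to wandering is typical of about 18 to 19°C, a usual setting for backup stocks. Gal4 is weaker there, so you get less GFP and less activated Fu with either Ci, while the endogenous stripe doesn't need Gal4. Slower growth would also give smaller clones over the same interval.

Leave a thermometer in a vial of water on your shelf overnight, and ask the other group before changing the setting. Most vials should be recoverable at a verified 25°C.

- Move young larvae now, and heat shock by stage, at first to second instar, if you haven't already.
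- Give larvae with existing clones at least two days in the warm before dissection. A final day at 29°C can boost Gal4 if controls get the same treatment.
- Larvae already wandering are too late, so tip the parents onto fresh food for a clean batch.

Check that GFP and the wild-type Ci response have recovered before judging the deletion, and use rescued vials as a pilot, without pooling them with the winter data. If the incubator really is at 25°C, try fresh food and less crowded vials, then check the Gal4 stock against a plain UAS-GFP line.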